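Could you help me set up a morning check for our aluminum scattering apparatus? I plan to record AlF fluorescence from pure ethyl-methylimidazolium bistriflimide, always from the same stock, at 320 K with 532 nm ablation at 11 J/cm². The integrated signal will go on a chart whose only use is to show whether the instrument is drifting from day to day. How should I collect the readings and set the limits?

An ordinary control chart will do this well. AlF yields become misleading when you predict one liquid's signal from another's simulated fluorine exposure, or read differences between liquids as differences in their surfaces. You will be comparing one pure liquid with itself at fixed fluence and temperature, so its chemical response is the same in every reading.

1. Write down a fixed procedure covering laser warm-up, probe transition, probe energy, detector gain, timing and integration window. Keep the stock sealed and dry.

2. Each morning, let the chamber reach its normal pressure and the degassed liquid settle at 320 K. Confirm the ablation pulse energy, and center the probe on the chosen line.

3. Record a background with the probe off resonance, followed by three signal traces with a fixed number of shots. Use enough shots that the uncertainty of their average is well below the smallest drift you care about.

4. Subtract the background, integrate each trace, and average the three values. Log that number with the pressure and both laser energies.

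5. Collect about twenty daily values while the instrument is running well. Draw their mean as the center line, with warning limits at two standard deviations and action limits at three. Use the scatter between days, since back-to-back traces usually understate normal variation.

6. Repeat any reading beyond a warning limit. Investigate a confirmed reading beyond an action limit, or eight consecutive days on one side of the center line. Start with probe wavelength, beam overlap, window cleanliness and the aluminum target.

7. Record all maintenance, and establish a new baseline after any deliberate change to the optics or detector.

You need no second liquid, second fluence or surface simulation for this purpose. Start the baseline as planned, and treat a sustained change in signal as instrument drift.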